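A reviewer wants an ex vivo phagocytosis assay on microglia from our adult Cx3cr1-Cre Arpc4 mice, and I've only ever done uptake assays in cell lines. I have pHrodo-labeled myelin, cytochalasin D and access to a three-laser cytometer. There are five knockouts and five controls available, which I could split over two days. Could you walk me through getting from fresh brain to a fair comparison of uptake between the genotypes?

Avoid CD11b beads or a standard CD11b+ gate. After developmental Arp2/3 loss, microglia can stay CD45-low while splitting into CD11b-high and CD11b-low populations, so you could discard the most altered cells.

I'd assay freshly isolated cells in suspension, since culture changes microglia and Arpc4 loss may alter adhesion. Run three pairs one day and two the next, blinded, with one myelin batch.

1. Pilot dose and time on a spare wild type, choosing conditions below saturation.
2. Perfuse with cold HBSS, dounce on ice, and filter at 70 µm.
3. Remove endogenous myelin thoroughly in 30% isotonic Percoll (700 g, 20 minutes, no brake), then wash.
4. Put about 30,000 microglia per low-binding well in 200 µL DMEM/F12 with 0.5% BSA. Rest them for 30 minutes at 37°C.
5. For each mouse, include duplicate test wells, a no-myelin well, and a cytochalasin D well (10 µM, added 30 minutes beforehand and kept in). Match DMSO throughout.
6. Add well-dispersed myelin, starting around 10 to 20 µg/mL, for 60 minutes.
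7. Wash cold, Fc block, and stain for CD11b, CD45, viability and a dump channel (CD3, CD19, Ly6C, Ly6G), avoiding PE with pHrodo Red. Run promptly, unfixed, at neutral pH.
8. Gate live, dump-negative, CD45-low singlets, allowing for a small CD45 shift. Inspect the whole CD11b range against a fluorescence-minus-one control, and set pHrodo positivity against cytochalasin D.

Report percent positive and median intensity of positives per mouse, with day as a blocking factor. If CD11b splits, also give each population's share and uptake. Because pHrodo also depends on acidification, confirm any deficit by imaging or with myelin carrying a pH-insensitive dye.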